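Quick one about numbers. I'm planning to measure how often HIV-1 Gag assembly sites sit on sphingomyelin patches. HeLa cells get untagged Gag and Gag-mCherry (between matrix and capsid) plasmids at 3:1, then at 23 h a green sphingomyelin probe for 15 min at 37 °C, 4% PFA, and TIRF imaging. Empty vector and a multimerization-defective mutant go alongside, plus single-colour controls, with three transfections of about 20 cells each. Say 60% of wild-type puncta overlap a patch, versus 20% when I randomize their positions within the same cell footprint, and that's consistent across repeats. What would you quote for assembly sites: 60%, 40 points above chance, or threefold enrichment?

All three describe the same result, but 60% alone includes overlap you would get by chance, and the ratio depends heavily on patch coverage. A baseline of 15% or 25% would turn threefold into fourfold or 2.4-fold, while moving the difference by only five points.

Calling these puncta assembly sites does assume that mCherry isn't spoiling Gag packing. That would be a concern with tagged Gag alone, but roughly three quarters of each lattice will be untagged, and that sort of mixture, with the tag between matrix and capsid, supports essentially normal assembly. The label is fair.

Calculate observed minus randomized overlap for each cell, average within each transfection, and give the spread across those three means. I'd lead with the 40 points and keep both raw values beside it: "Overlap of Gag assembly sites with sphingomyelin patches was 40 percentage points above chance (60% observed versus 20% after randomization, three independent transfections)."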